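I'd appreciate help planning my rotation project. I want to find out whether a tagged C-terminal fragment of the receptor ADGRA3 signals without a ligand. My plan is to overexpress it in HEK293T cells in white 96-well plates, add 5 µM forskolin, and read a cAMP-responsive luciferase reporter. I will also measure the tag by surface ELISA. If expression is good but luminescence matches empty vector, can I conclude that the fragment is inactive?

No. In HEK293T cells at 5 µM forskolin, this fragment barely changes the reporter because its stimulation through Gs offsets its inhibition through Gi/o. Build the experiment to separate those effects, keeping one protocol throughout.

1. Vary forskolin as well as receptor. Test a DNA series at 0, 5 and 50 µM for 5 hours. In these cells the fragment raises the signal without forskolin and lowers it at 50 µM, although a difference in assay format could contribute to that drop.

2. Run every condition with and without the pertussis toxin S1 subunit, which uncouples Gi/o proteins other than Gz. Per well, use 30 ng reporter, 0–100 ng receptor and 10 ng S1 plasmid where required, with empty vector to 140 ng. At 5 µM, S1 exposes a modest rise with the fragment.

3. Divide each reading by that of empty vector given the same total DNA, forskolin and S1 treatment. Plot the ratios against receptor DNA.

4. Keep your surface ELISA, and add known Gs-coupled and Gi-coupled receptors to show that the assay detects both directions.

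5. If the direction reverses across forskolin levels, or S1 exposes a rise, treat the flat result as masking. Confirm by comparing Gαs/olf knockout cells with their own parental line at 5 µM. In HEK293A, the fragment gives net stimulation in parental cells and modest inhibition in the knockout. That knockout also cuts the forskolin response roughly tenfold, so normalize each line to its own vector wells.

For other patterns, decide as follows. A rise alone that ignores S1 calls for testing Gs with the knockout. Suppression alone that S1 flattens is Gi/o activity, which you can follow in the clearest single condition. Only if everything stays flat, with good expression and working controls, should you report no detectable ligand-independent Gs or Gi activity in this assay.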